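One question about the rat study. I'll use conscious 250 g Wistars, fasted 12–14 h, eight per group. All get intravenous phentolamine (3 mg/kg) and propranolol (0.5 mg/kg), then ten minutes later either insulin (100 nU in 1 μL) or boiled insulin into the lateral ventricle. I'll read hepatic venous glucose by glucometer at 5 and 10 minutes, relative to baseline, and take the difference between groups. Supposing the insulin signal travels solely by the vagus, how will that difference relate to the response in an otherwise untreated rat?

If this gave a misleading answer, I would first suspect the blockers, which can lower blood pressure, alter pancreatic insulin release and shift hepatic glucose output. Both groups receive them on the same schedule, however, so their direct effect subtracts out and cannot mimic an insulin response.

What that subtraction cannot reveal is a change in responsiveness, such as glucose output already being too low for the vagus to suppress. That would require blockade to remove much of resting production. In a calm, overnight-fasted rat, production depends mainly on glucagon, insulin and substrate supply, so substantial room to fall should remain. Altered liver blood flow or pancreatic responsiveness could change the size somewhat, but neither drug blocks the muscarinic pathway.

The other hidden failure would be residual activity in the boiled insulin, which would shrink the difference. Thorough heating at neutral pH should make that minor, so avoid a token boil of acidic stock.

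Under your assumption, I expect the difference to have the same direction and roughly the same size as the insulin response in an unblocked rat, most likely a fall in glucose relative to controls, even if both groups drift. Demonstrating equal size would require an unblocked pair of groups.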